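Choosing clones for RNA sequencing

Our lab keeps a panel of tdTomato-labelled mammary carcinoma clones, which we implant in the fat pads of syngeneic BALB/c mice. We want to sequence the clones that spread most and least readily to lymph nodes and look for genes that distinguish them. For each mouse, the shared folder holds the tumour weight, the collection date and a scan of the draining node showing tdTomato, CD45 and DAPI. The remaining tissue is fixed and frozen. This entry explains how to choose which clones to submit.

The usual approach is to rank clones by tdTomato-positive, CD45-negative area, but this counts host cells as tumour. In immunocompetent mice, follicular dendritic cells (FDCs) retain tumour-derived tdTomato whether or not metastasis has occurred, and they also lack CD45. They can supply much of the fluorescence, so you could sequence a "high" clone that hardly spreads. Rescore the nodes first.

1. **Select nodes from primaries of matched size.** Record tumour weight and days since implantation. Collecting on a fixed day risks selecting for growth genes, so repeat the collection if sizes do not overlap.
2. **Cryosection at least three separated levels.** One plane can miss a deposit. Sample the whole node if small deposits matter.
3. **Stain for CD21/35 and IgD, alongside DAPI and native tdTomato.** CD21/35 reveals FDCs, and IgD outlines their follicles.
4. **Exclude reticular signal that follows CD21/35-bright networks.** This is the most important step. FDCs have large nuclei and touch one another, so size and cluster filters let them through.
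5. **Stain adjacent sections for CD169 and LYVE-1.** These locate sinus macrophages and lymphatics. Discard puncta inside macrophages, which represent ingested material.
6. **Count blind to clone.** Accept only intact, nucleated cells with reporter-filled cytoplasm and none of these markers, using confocal z-stacks near follicles. Do not exclude by podoplanin, because metastatic cells can acquire it.
7. **Score each mouse against a prespecified cutoff.** Calculate percentage burden as 100 × summed confirmed tumour area / summed node area, and rank the clones on these scores.
8. **Check before submitting.** Measure FDC-associated reporter area separately to see whether it would have changed the ranking, and revisit positive nodes with only follicular signal.

The evidence comes from one mammary model, and the best section spacing is unknown. If you have a labelled line known to spread poorly, examine its draining nodes to learn what transferred reporter looks like.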